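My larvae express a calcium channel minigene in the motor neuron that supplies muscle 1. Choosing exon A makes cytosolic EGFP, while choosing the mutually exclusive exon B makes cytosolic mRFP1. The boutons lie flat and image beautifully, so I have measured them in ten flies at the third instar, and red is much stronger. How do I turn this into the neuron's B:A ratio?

The natural move is to let bouton red/green represent the whole cell. However, terminals can favor the dominant exon more than somata do, even with diffusible fluorophores. Evidence is limited to one gene, so image both sites yourself, adding a construct with the colors reversed.

For each site, calculate reporter B:A as sqrt(R1 × R2), where R1 is red/green with B red and R2 is green/red with B green. If the soma-to-bouton change in B/A keeps its direction across constructs, it follows the exon, whereas reversal implicates color. Report both ratios, and compare other neurons only at matching sites.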